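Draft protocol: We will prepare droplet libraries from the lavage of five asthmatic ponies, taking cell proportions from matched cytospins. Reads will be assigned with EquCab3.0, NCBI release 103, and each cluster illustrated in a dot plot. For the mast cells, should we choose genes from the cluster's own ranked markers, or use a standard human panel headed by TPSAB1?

Comments: Sequencing tends to undercount mast cells, but your proportions come from cytology, so that can be set aside.

A borrowed panel, however, assumes that genes are correctly named in the receiving species. Where annotation is imperfect, a transcript can be counted faithfully under an unrelated symbol that nobody thinks to request.

This reference apparently calls tryptase RET. The human panel would make your mast cells look tryptase-negative and omit one of their strongest markers. Use the ranked list, as follows.

1. Locate the cluster using MS4A2, FCER1A and HPGDS.
2. Sort its markers by fold change and flag implausible names, checking RET first.
3. Align that entry's reference protein with human tryptases. Look for high homology, the histidine, aspartate and serine triad, and about 275 residues rather than the kinase's 1,100.
4. Confirm that its expression overlaps MS4A2 and FCER1A.
5. If everything agrees, include it in the dot plot as "tryptase (annotated as RET)".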